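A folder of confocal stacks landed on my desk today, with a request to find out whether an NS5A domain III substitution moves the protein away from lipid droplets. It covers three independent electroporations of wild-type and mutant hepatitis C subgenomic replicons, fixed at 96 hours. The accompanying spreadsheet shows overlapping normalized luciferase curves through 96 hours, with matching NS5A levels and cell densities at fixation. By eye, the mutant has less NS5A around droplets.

I should compare the mutant directly with wild type, using the stacks I already have. Extra control mutants become necessary when the test mutant replicates poorly, because having less viral RNA and protein can itself alter the staining. Then I would want unrelated replicons with an equal defect. According to the spreadsheet, however, these two replicate equally and contain the same amount of NS5A when fixed, so there is no shortfall to match.

I will hide the sample names, select positive cells at random and apply the same segmentation settings throughout. For every NS5A punctum, I will measure the distance to the nearest droplet surface, keeping counts of puncta and droplets as separate readouts. After summarizing each cell, I will compare the genotypes with electroporation as the unit of replication.

A consistent increase in distance would let me say that the substitution alters localization in these replicating cells. NS5A imaging does not always agree between labs, so I will check that the direction holds in each electroporation.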